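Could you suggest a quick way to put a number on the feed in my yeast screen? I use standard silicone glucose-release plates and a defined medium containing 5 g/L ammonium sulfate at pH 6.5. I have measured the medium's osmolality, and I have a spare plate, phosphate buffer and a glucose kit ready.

The usual choice is buffer matched for pH, osmolality and temperature, but that would overestimate your feed about twofold. Ammonium roughly halves measurable glucose delivery from standard plates, possibly through a reaction inside the silicone. The effect levels off above about 20 mM, and you have about 76 mM. One high-release formulation is nearly insensitive, so plate type matters too.

Fill your spare plate with your complete medium, without cells, at culture temperature. Assay three wells per time point, correct for evaporation by weighing, and fit glucose mass = rate × time + initial burst.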